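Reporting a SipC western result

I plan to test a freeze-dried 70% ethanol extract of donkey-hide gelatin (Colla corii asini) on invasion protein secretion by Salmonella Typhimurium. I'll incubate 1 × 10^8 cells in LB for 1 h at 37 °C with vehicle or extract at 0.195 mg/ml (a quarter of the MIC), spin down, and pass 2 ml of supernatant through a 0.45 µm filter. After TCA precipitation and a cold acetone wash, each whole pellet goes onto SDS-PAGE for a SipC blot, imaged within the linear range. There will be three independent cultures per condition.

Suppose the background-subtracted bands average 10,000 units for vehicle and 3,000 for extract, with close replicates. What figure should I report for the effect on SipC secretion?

The treated band is 3,000/10,000, or 30% of vehicle. With equal starting cell numbers, equal supernatant volumes and linear imaging, this compares the SipC released over the hour.

One alternative is that the extract simply leaves fewer bacteria to secrete. With a doubling time of roughly 20 to 30 minutes, the vehicle culture would average about two to three times its starting population over that hour, and less if there is a lag. Explaining a 3.3-fold difference by cell number would therefore require essentially complete growth arrest or killing. That is unlikely at a quarter of the MIC. Modest slowing would matter little: an average of 15% fewer cells would turn a 70% reduction into about 65% per cell.

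Another possibility is that the extract alters SipC recovery or transfer, since 2 ml contains 390 µg of gelatin-derived material and the whole pellet is loaded. A substantial fraction would have to precipitate to overload the lane. However, 70% ethanol favours small peptides and other small molecules over long gelatin chains, and such peptides precipitate poorly in TCA. The same volume of LB already contains about 20 mg of tryptone. Any action as a precipitation carrier or filter-blocking agent would tend to increase SipC recovery. A spurious threefold loss is therefore unlikely, particularly if the treated lanes show no heavy smear or distortion.

The figure to report is an approximately 70% reduction in secreted SipC, to 30% of vehicle, after 1 h at 0.195 mg/ml, with the variation across the three cultures. It should be described as SipC recovered per equal volume of supernatant, since the blot does not distinguish reduced synthesis from reduced export.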